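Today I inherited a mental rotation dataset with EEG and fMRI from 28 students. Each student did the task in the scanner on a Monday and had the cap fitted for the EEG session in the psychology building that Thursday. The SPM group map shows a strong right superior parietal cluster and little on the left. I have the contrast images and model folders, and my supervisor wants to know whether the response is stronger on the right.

The step that matters most is a direct comparison of the hemispheres within each student. A cluster that passes threshold on one side and misses it on the other does not show that the sides differ, because the two effects could lie just above and just below the line.

A one-sided parietal map in a project involving EEG does make me pause. When the cap and cables are worn inside the scanner, they can darken nearby cortex until it fails SPM's default cutoff of 80% of global mean intensity. The region then drops out of the group analysis and looks inactive. These students, however, were scanned on Monday and wore the cap on Thursday in another session. There was no EEG equipment on their heads to darken the images, so I have no reason to apply an intensity correction for it. I will use the existing contrasts and do the ordinary analysis.

1. I will define left and right superior parietal regions as mirror images, using an anatomical atlas. Drawing them around the observed cluster would favour the right side from the start.
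2. As in any regional analysis, I will confirm that both regions sit properly on the normalised anatomy and within the analysed volume.
3. I will extract each student's mean rotation contrast from each region.
4. I will calculate right minus left for all 28 students and plot the differences to see their spread and any outliers.
5. I will run a two-sided paired t test, dividing the mean difference by its standard error, with 27 degrees of freedom.
6. I will report the difference and its 95% confidence interval, along with the estimate for each side.

If the right response is reliably larger, I will tell my supervisor that the effect is right-lateralised in this region, without implying that the left does nothing. If the interval includes zero, I will say that these data do not establish an asymmetry.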